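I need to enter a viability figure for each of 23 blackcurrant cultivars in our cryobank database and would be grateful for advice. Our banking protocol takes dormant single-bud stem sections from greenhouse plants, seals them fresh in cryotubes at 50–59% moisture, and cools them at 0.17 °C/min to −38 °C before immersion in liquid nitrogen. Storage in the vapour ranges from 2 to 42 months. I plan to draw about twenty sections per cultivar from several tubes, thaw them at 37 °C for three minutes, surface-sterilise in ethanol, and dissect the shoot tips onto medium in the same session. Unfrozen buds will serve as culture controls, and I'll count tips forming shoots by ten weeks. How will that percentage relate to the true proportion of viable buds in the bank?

My first thought is whether going straight from thawing to culture could make living buds fail. Dormant bud protocols often include a spell in moist cotton, but that chiefly restores water to sections deliberately dried to around 30%. These were sealed fresh at 50–59%. Water drawn out of cells during slow cooling stays within the section and becomes available on thawing, and a tiny excised tip on medium can take up more quickly. I see little reason for omitting rehydration to cause a sizeable loss.

Next I wonder about dormancy, ethanol and dissection. Removing the scales and culturing for ten weeks gives living tips a good opportunity to grow, and the unfrozen controls will reveal a cultivar that cultures poorly. Freeze-injured tips may be somewhat more sensitive than controls, but a bud that cannot regrow by the bank's recovery method is of little practical use. The high moisture may well cause freezing deaths in some cultivars, but those are real losses that the test should count.

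I also consider the range of storage times. Provided the vapour stays below roughly −150 °C, deterioration between 2 and 42 months should be negligible, and drawing from several tubes guards against one unrepresentative tube.

I would therefore expect the percentage to be a fair estimate of each cultivar's recoverable buds, with at most a small shortfall relative to all living buds when controls grow well. Sampling will be the larger uncertainty: ten shoots from twenty gives 50%, with a 95% interval of about 30–70%. I would enter the uncorrected percentage as ten-week shoot recovery, together with the counts, interval, storage time and control result. I would retest cultivars with poor controls or figures near your acceptance threshold, and would not add a rehydration step.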